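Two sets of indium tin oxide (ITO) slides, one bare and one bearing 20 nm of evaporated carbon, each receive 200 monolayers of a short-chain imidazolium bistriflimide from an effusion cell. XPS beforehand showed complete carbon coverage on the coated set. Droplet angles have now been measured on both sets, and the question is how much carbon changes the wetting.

Each angle reflects the surface present after dosing. Ionic liquid can displace this coating by roughly 200 monolayers, sometimes 100, whatever XPS showed earlier. If a fraction f of droplets sits on uncovered ITO, a simple average gives

measured angle difference = (1 − f) × true difference.

Since f is unknown and replication cannot reduce it, you need surviving carbon. Run doses from 25 to 200 monolayers, inspect between droplets by SEM for ITO grains, and confirm openings through AFM steps near 20 nm. Compare the sets only at a common dose below damage onset.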